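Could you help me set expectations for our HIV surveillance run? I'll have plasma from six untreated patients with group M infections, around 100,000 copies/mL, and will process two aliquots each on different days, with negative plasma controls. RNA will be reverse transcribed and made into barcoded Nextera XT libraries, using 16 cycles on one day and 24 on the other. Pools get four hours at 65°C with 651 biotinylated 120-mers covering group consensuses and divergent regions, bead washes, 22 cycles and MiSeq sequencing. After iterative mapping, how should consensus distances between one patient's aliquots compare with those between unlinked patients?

Imagine that the negatives are clean and the aliquots agree, yet the sequences are wrong. The step to suspect would be one that both aliquots share, and capture is the obvious candidate, since it could favour probe-like fragments on both days. However, 120-mers tolerate considerable mismatch, and your panel covers group M consensuses and divergent regions. Variants within one patient usually differ by only a few bases per fragment, so they should be captured at similar rates. Bias might thin coverage in variable parts of env or tip a nearly even mixture, but it cannot rewrite the captured inserts. Making unlinked patients look alike would require changing hundreds of bases, and iterative mapping further reduces any pull towards a reference.

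Amplification could also introduce errors or overrepresent a few templates, especially with 24 cycles followed by 22. To change a consensus, though, an error must dominate its position. At 100,000 copies/mL, ordinary input volumes and even modest recovery should leave tens to hundreds of independent templates over most sites. The extra eight cycles should mainly add duplicates and unevenness, with occasional changed calls where coverage is poor or variants are balanced.

Finally, reads could exchange barcodes during pooled amplification. Your negatives should reveal substantial leakage, and with six similar viral loads, stray reads are very unlikely to outvote a sample's own except in coverage gaps.

You should expect each patient's aliquots to be identical or nearly so, roughly 0–0.5% apart, with differences concentrated at mixed sites. Unlinked patients should differ by roughly 5–10% across the genome within a subtype and 10–15% or more between subtypes. The two sets of distances should therefore be separated by about an order of magnitude or more, with every pair clustering together regardless of cycle number.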